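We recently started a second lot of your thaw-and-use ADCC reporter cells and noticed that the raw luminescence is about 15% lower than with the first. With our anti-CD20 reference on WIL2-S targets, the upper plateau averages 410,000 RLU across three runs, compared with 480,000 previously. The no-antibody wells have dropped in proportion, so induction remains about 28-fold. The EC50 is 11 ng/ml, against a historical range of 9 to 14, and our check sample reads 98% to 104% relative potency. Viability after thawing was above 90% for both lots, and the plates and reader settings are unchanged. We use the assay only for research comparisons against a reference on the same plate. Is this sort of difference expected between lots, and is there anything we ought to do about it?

Yes, a 15% difference in raw luminescence is normal between lots, and you can carry on using the new cells. Signal and background have fallen together, leaving induction unchanged, while your EC50 and check sample are where they should be. Small differences in cell number or luciferase expression can do this, and your same-plate reference cancels them out.

Just record the lot change and keep these three runs as your bridging data. If you have a minimum RLU criterion based on the first lot, reset it or rely on fold induction, EC50 and check sample recovery instead.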